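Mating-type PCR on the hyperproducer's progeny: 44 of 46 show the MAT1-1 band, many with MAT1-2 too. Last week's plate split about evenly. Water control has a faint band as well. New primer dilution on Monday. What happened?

Most likely Monday's primer dilution, or the water used to make it, is contaminated with MAT1-1 amplicon or DNA. A band of that size in the water control means this plate can't be scored, and contamination would make true MAT1-2 progeny show both bands.

Run water blanks with the suspect dilution and a fresh one side by side, using new water and master mix. Include both parents and a few of last week's MAT1-2 samples. If only Monday's dilution gives the false band, discard it and repeat the plate. If both do, suspect the primer stock or pipettes, so reorder the primers and clean the bench and pipette exteriors with 10% bleach, followed by water.

If the blanks and controls are clean but this week's progeny still give both bands, re-extract a few, as the DNA preps may be contaminated. Any that stay double could be mixed colonies and need single-spore purification. Should the band in the water be a fuzzy one below 100 bp, it is probably primer dimer, so check the new dilution's concentration and whether you scored the same thing in the samples.

For the rerun, use filter tips, set up away from where you open PCR products, and freeze primers in small aliquots. Keep all 46 isolates, since they are probably fine.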